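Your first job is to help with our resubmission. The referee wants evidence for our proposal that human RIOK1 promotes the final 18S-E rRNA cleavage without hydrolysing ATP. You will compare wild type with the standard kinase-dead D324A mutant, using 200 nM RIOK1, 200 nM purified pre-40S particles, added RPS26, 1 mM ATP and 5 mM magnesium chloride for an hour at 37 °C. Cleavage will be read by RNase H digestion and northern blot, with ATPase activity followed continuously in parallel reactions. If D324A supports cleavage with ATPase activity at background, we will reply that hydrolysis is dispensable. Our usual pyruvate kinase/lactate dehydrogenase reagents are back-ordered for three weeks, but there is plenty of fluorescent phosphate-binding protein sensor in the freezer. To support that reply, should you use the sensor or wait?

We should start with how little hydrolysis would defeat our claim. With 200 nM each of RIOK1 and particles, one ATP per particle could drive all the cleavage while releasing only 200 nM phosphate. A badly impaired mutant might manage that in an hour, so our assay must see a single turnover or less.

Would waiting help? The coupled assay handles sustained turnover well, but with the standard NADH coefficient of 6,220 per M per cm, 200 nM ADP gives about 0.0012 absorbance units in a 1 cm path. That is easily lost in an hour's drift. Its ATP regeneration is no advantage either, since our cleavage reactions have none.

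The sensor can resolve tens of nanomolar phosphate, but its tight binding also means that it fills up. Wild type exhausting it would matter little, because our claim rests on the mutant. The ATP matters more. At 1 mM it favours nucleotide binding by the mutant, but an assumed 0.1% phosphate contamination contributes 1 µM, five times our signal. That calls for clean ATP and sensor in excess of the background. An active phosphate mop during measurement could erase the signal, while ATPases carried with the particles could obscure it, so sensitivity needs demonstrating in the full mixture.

Even a perfect sensor, though, counts only phosphate that has left the enzyme. Imagine one mutant that binds ATP without splitting it, and another that splits it once and keeps both products. At our equal concentrations, either could serve every particle. Both would give flat traces with the sensor and with the coupled assay, yet only the first would support our reply. Nothing we have been told identifies which of them D324A is.

We could denature the reaction and count all the ADP made from labelled ATP, including any that was bound. However, 200 nM is only 0.02% of our 1 mM ATP, so that would need quite different conditions. It is more direct to withhold hydrolysable nucleotide and see whether the RNA is still cut.

Neither the sensor nor the delayed reagents can support the reply, so we should run the cleavage assay now with AMP-PNP. We will give wild type and D324A either buffer, 1 mM ATP or 1 mM AMP-PNP for an hour, first clearing contaminating ATP from the analogue and preparations. Stimulation by AMP-PNP approaching that by ATP would let us tell the referee that binding suffices. A negative result would be inconclusive, because an analogue does not always reproduce the ATP-bound state.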